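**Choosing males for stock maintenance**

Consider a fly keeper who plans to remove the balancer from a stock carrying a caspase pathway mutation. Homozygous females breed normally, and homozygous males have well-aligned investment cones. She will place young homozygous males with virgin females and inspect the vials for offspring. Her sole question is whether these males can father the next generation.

The natural first choice is a mating test, and here it is the correct one. Such a test misleads when offspring are taken as evidence of normal spermatid individualization. Several lines with disrupted caspase pathways breed despite many defective cysts, so that claim requires electron microscopy beside a matched control.

The keeper, however, needs only to know whether the males sire progeny. A cross measures this directly, however many cysts fail. She should set up the vials as planned and, if offspring appear, record the males as fertile and use them.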